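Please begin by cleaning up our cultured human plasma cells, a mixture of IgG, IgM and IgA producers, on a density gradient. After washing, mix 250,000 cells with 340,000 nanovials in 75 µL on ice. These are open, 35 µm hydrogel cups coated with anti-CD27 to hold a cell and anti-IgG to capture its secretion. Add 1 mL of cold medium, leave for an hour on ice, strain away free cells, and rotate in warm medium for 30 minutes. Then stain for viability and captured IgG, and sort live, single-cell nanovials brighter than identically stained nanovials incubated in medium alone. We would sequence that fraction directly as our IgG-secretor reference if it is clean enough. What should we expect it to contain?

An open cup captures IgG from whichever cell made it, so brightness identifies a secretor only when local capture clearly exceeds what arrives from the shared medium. When is that shared exposure greatest? Your gradient and wash remove old antibody, but you then pack prolific secretors among cups already coated with anti-IgG. Free cells stay for the whole cold hour, and whatever they deposit remains after they are strained off. Your medium-only blank sees none of it.

One could reasonably hope that ice prevents this, and argument alone will not settle it. Limited experimental evidence indicates that cold is insufficient, with stray IgG making nonsecretors look positive. Viability and single-cell gates cannot remove them, because they are healthy cells in contaminated cups.

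Expect a mixture that includes IgM and IgA producers. I am fairly confident of that, though less sure of the amount. Give the cells soluble, unconjugated anti-IgG at a starting dose of 25 µg/mL before adding nanovials, and remove it with two cold rinses before warming. As the benefit is not well quantified, include surface IgM and IgA stains, confirm that those cells' cups carry little IgG, and collect only the clearly brighter population for sequencing.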